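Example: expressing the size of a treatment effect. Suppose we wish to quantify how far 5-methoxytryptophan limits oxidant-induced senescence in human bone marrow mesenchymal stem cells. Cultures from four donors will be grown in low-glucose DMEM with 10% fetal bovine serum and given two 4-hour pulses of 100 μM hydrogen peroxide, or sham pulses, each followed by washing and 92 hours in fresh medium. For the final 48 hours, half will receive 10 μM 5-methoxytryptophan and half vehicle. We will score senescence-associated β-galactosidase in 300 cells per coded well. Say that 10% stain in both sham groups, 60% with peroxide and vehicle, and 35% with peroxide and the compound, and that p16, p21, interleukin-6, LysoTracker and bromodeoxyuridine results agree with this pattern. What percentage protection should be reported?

I start with the amount of staining available to protect against. Peroxide adds 50 percentage points above the 10% baseline, and the compound removes 25 of those without changing the baseline.

Could I be mistaking death for senescence? Peroxide at 100 μM may kill some cells, but it is largely consumed within hours, and the compound arrives 44 hours after the last pulse, when most acute death should be over. Scoring comes another 48 hours later. Death also would not readily explain increased p16, interleukin-6 and β-galactosidase in the attached cells.

Could the unstained cells simply outgrow the rest? Starting with 60 stained and 40 unstained, I would need about 110 unstained to reach 35%. That is roughly 1.5 extra doublings in 48 hours, against typical doubling times of roughly two days, so it is unlikely to explain everything. Selective killing would require losing nearly two thirds of the stained cells, which nothing here suggests and cell counts would reveal.

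I would report 50% protection, calculated as (60 − 35)/(60 − 10), and define it as the reduction in peroxide-induced excess β-galactosidase-positive cells. I would give the raw percentages alongside it, since the absolute fall is 25 points.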